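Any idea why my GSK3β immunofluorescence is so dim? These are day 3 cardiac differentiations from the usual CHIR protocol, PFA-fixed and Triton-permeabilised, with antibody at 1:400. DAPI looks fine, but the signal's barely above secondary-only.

My best bet is that the antibody is too dilute or works poorly on PFA-fixed cells. I'd expect some GSK3β signal at day 3, although it is normally a fairly diffuse cytoplasmic stain.

I'd work through these in order:

1. Check that the antibody recognises total GSK3β and is validated for immunofluorescence, since a phospho-Ser9 signal could be low anyway. Try 1:50, 1:100 and 1:200 overnight at 4 °C.
2. Fixation may be masking the epitope. Limit 4% PFA to 10 to 15 minutes, and compare with methanol for 10 minutes at −20 °C. For coverslips already fixed, try citrate at pH 6 for 10 minutes at about 95 °C, though cells may lift.
3. Day 3 cultures are dense, and DAPI penetrates much more easily than antibodies. If edges stain better than thick areas, use 0.3% Triton for 15 to 20 minutes and keep 0.1% in the antibody buffer, or replate more sparsely.
4. Detection may be weak. Confirm that the secondary matches the primary's host and isotype, and use a fresh one at 1:500. A far-red dye helps if your secondary-only control shows green autofluorescence.

The quickest test is to run the titration on day 3 cells and a sparse line such as HeLa, plus one well with a trusted primary from the same host. If that primary is also dim, suspect the secondary or imaging. If only GSK3β is dim in both cell types, suspect the antibody or fixation. If only the differentiation is dim, look at penetration and blot a lysate to confirm expression. Include a matched culture without CHIR and normalise to total protein, because a day or two of CHIR can lower GSK3β protein in some cells, though that may not apply to yours or persist after washout.

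If nothing helps, switch to a knockout-validated clone, because extra diffuse signal at 1:50 can just be background. And if you mainly want to confirm that CHIR worked, stain for Brachyury around days 1 to 2 instead.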